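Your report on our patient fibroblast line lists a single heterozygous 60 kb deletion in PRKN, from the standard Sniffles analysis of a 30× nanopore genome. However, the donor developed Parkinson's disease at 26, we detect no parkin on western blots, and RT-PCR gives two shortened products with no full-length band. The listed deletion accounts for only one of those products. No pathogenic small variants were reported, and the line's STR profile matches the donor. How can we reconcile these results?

The likeliest explanation is a second PRKN variant on the other allele that our standard analysis missed. Your results strongly suggest biallelic loss, so please treat the genotype as undetermined. The candidates, in order, are:

1. A second exonic deletion was missed or merged with the first. Sniffles filters events over 50 kb on coverage, so it can call one deletion yet discard a larger one. Overlapping deletions would show as distinct breakpoints with no coverage where they overlap.
2. An inversion or complex rearrangement removes exons from the transcript. This can leave depth normal, but produces split reads.
3. A splice-altering variant or intronic insertion causes exon skipping, and was filtered out or not classed as pathogenic.

We will first plot depth across PRKN and a few megabases either side, looking for a second drop to half, or a gain. We will also rerun Sniffles with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. These settings are permissive and can still miss large gains, so new calls must match depth and junction reads.

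Meanwhile, Sanger sequence both RT-PCR products. The unexplained junction will identify the missing exons, and also show whether that band is merely an alternatively spliced product of the deleted allele.

Please send us those sequences and your primer positions. The existing reads should then be phased and inspected around those exons, with local assembly if needed. New sequencing is probably unnecessary.

Confirm any candidate by breakpoint PCR or Sanger sequencing, ideally in donor blood too, and use parental DNA or optical mapping if reads cannot establish phase. If the reads remain ambiguous, MLPA provides an independent exon count, although it cannot phase and will miss balanced inversions.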